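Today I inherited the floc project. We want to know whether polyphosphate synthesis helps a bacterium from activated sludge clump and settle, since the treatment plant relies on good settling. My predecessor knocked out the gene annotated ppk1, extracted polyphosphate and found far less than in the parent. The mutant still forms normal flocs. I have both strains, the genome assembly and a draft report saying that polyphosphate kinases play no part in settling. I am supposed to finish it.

Most people would repeat the polyphosphate assay, see the drop again and sign off. That would only confirm that this gene feeds the bulk pool. A second kinase could contribute almost nothing measurable and still govern clumping. Acinetobacter baumannii offers a precedent, with PPK1B supporting polyphosphate levels and PPK1A supporting biofilm.

So I will first search our assembly with PPK1 and PPK2 protein sequences, regardless of annotation, and establish which gene was removed. Each additional copy gets its own mutant. I will score polyphosphate and settling independently, using cultures of the same passage and colony type. Above all, I must not discard a mutant because its polyphosphate is normal, as it may be the one I need. If every single mutant settles well, I will combine the mutations. Any defect must reverse when I restore the gene.

Duplicate PPK1s seem rare, and results from other labs are mixed, so I have to check this in our organism. If the search turns up no other producer, the draft's conclusion can stand.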